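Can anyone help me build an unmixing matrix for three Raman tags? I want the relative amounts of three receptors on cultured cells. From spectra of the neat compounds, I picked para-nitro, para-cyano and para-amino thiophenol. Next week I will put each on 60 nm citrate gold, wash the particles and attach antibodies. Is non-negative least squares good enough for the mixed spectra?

That fit is reasonable, but change the amino reporter first. It will probably precipitate your gold before conjugation, and a missing tag could be misread as a missing receptor.

Thiols push off the citrate whose charge keeps the colloid suspended. How much charge remains tracks the substituent's Hammett constant σp, however hydrophilic the group looks. Amino is a strong electron donor at −0.66. Hydroxy and methoxy are also donors, so neither is a fix.

Choose from strongly positive values, then look at bands. Keep nitro (0.78) and cyano (0.66), and try trifluoromethyl (0.54). Record each tag separately, because trifluoromethyl may overlap with nitro. If you cannot resolve them, examine chloro (0.23).

The trend has a narrow evidence base, so verify it on your gold. Coat, centrifuge and resuspend alongside an uncoated sample. Good batches stay red and match its absorbance around 539 nm, ideally with zeta potentials near its roughly −50 mV.

Then use spectra of the finished individual tags, at equal particle concentrations, as your matrix columns.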